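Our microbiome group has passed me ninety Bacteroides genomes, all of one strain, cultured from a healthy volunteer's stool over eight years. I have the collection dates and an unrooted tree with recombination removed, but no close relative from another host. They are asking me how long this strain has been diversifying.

I should estimate the root as part of the dating itself. In BactDating, that means supplying branch lengths as substitution counts to `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater would serve too, provided I enable root search.

TreeTime is tempting, but its root-to-tip regression treats these close relatives as unrelated observations. That can put the ancestor on the wrong branch, leaving durations at odds with the substitutions. I might then blame uneven mutation rates in the gut for a misfit that my own rooting created. I'll keep regression for exploring temporal signal.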